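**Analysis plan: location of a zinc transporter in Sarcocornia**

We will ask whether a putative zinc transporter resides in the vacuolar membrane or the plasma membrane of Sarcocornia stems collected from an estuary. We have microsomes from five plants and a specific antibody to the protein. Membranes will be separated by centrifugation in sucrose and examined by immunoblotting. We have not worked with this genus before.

Fractionation profiles arise because vesicles settle at their buoyant density and carry their proteins with them. That density varies among plants. Although tonoplast is conventionally collected above 22% sucrose, in shoots of the related Salicornia bigelovii it lies at an estimated 26–31% (1.11–1.13 g/mL). Calling every deeper signal nonvacuolar could therefore misplace our transporter. The estimate covers one species, so we will rely on our own markers.

Each sample will run on a continuous 20–45% (w/w) gradient for about 14 hours at 100,000 × g and 4°C. We will measure sucrose in twelve equal fractions by refractometry. Equal volumes will be probed for the transporter, V-ATPase, P-type H⁺-ATPase, PsbA, and endoplasmic reticulum and mitochondrial markers.

Every signal will be expressed as a share of its gradient total. A profile that follows V-ATPase and differs from the other markers will support a tonoplast location, whatever its depth. Inseparable profiles will be reported as unresolved. Subsequent preparations will use the interface between steps just lighter and just denser than the measured V-ATPase peak.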